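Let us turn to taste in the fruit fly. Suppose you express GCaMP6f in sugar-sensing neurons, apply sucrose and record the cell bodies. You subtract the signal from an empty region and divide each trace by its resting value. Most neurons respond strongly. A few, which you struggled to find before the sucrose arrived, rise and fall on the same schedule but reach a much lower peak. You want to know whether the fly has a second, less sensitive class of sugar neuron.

A cell's resting light includes both indicator fluorescence, G, and autofluorescence, A, which survives background subtraction. A true fold change R therefore appears as F/F0 = 1 + (R − 1) × G/(G + A). Expression cancels only when G dominates.

So plot each peak ratio against background-subtracted resting brightness, using identical settings. If the small responders are dim and their timing is normal, suspect weak expression first. Report dim and bright neurons separately. This explanation is plausible but untested, so check expression by GFP staining before proposing another neuron class.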